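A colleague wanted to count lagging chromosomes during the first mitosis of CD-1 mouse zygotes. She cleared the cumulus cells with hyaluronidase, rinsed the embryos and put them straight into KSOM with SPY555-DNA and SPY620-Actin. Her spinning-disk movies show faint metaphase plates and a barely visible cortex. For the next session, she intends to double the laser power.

The preparation should change first, because extra light can disturb the division she is scoring. Her zygotes still have their zona pellucida. Although this coat is porous and the dyes are small, removing it before staining is reported to strengthen labeling greatly.

She should watch a few zygotes at a time in acid Tyrode's solution, retrieve them the moment the zona dissolves, and immediately rinse them gently through several KSOM drops. Staining then takes 1.5 hours in 500 µL of oil-free KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000, at 37°C in humidified 5% CO₂. She should wash and mount them in medium with each dye at 1:1,500, adding oil last.

Her exposures need a fresh pilot on zona-free embryos, since even the present settings may saturate them. The benefit rests on one laboratory's qualitative observation, so she should check it against intact siblings at identical, unsaturated settings. Unstained controls, with and without the zona, will help separate acid damage from dye or light toxicity.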